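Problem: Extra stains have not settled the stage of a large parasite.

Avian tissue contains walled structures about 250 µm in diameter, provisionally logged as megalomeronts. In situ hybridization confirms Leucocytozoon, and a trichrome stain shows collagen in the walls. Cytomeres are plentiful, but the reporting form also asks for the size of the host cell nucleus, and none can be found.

Possible causes: The section may have missed the nucleus. Alternatively, the supposed capsule may be a blood vessel distended by many ordinary meronts. Both possibilities can give a positive probe and a collagenous wall, so repeating those stains will not help.

Action: Search additional levels for the enlarged nucleus, and stain a neighboring section for alpha-smooth muscle actin. Look for labeled smooth muscle or pericytes at the wall. On H&E, check for an inner cell lining, red cells within an intact boundary, and branching into capillaries. Do not rely on one sign, because myofibroblasts can make capsules actin-positive and rupture can let blood in.

If staining is negative: Check normal vessels on that slide before believing it. Endothelial markers in particular may fail in avian paraffin sections.

Resolution: Amend the log to "intravascular meront cluster" when actin and vascular anatomy concur. Keep "megalomeront" for a single enlarged cell with its enlarged nucleus. Otherwise, enter "stage undetermined." Support for these criteria is still thin, so confirm agreement across levels.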